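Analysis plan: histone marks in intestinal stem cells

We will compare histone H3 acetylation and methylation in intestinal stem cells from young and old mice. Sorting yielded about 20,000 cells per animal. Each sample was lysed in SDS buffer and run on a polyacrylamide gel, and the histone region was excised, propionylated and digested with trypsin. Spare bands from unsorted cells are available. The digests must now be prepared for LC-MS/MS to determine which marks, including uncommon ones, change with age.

These peptides will come out of a gel, which changes how their N-termini should be labeled with phenyl isocyanate (PIC). The in-solution recipe, a 1% stock for 60 minutes, leaves an appreciable share of gel-extracted peptides unlabeled. Each signal is then divided between two forms, and uncommon marks may fall below detection. We cannot assume that extra time alone would repair this, so we will use five times the reagent as well as a longer reaction.

1. We will extract with 50% and then 100% acetonitrile, leaving out formic acid because it impairs labeling.
2. We will concentrate each extract to below 3 µl, bring it to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate to reach pH 8.5.
3. Because PIC is toxic by inhalation, we will work in a fume hood, mixing 5 µl with 95 µl of acetonitrile just before use.
4. **We will add 3 µl of this 5% (v/v) stock to each 10 µl sample and incubate for 90 minutes at 37 °C.**
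5. We will add 8 µl of 1% trifluoroacetic acid, dilute the acetonitrile, and desalt.
6. Labeled peptides are more hydrophobic, so our initial gradient will be 10–45% solvent B (80% acetonitrile, 0.1% formic acid) over 50 minutes.

These conditions rest on one laboratory's work, so the spare bands will go first. We will search with N-terminal PIC (+119.0371 Da) as a variable modification, since fixing it would conceal failures. For several abundant peptides, we will calculate labeled area ÷ (labeled area + unlabeled area). This index is only comparative, because the forms ionize differently and short unlabeled peptides may be missed. If much unlabeled signal remains, we will check pH and reagent freshness, then vary concentration and time separately.

Our input should support many common marks. Full coverage of the H3K27/H3K36 peptide needs roughly 100,000 cells, so we will not interpret its undetected forms as absent.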